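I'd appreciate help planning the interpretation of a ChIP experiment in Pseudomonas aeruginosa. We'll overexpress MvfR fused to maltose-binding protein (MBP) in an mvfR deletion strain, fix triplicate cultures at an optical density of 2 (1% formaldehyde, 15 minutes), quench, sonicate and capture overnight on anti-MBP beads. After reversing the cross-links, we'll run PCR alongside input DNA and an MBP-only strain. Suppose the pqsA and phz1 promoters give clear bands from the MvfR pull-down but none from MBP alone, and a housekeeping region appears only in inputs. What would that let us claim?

At an optical density of 2, the cells are dense enough to be making the alkylquinolones that activate MvfR, provided the fusion complements the deletion. The regulator is therefore sampled in a relevant state. A long wait or spin before fixation could deplete oxygen and alter signaling, but formaldehyde added to the culture enters quickly and traps contacts within minutes. Sonication and overnight capture then act on cross-linked complexes. Fresh binding in the lysate is unlikely to contribute much after fixation, dilution and washing.

Inside the cell, the fusion is more abundant than native MvfR and could occupy weak sites that normally stay empty. Indiscriminate coating of DNA should also recover the housekeeping region, however, and sticking through the tag or beads should give bands with MBP alone. Neither occurs, while the inputs show that the regions can be amplified. Overexpression thus limits statements about native occupancy without explaining away the selectivity.

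Formaldehyde can also capture a protein through a DNA-bound partner, and sheared fragments span hundreds of bases. Direct binding is plausible for a LysR-family regulator, and established at pqsA, but this assay alone does not identify the contact or its exact position.

The result would support the claim that MBP–MvfR associates selectively with the pqsA and phz1 promoter regions in cells under these expression and growth conditions, with pqsA serving as a positive control. It would be consistent with direct regulation of phz1, although binding strength, occupancy at native levels and effects on transcription would need separate measurements.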